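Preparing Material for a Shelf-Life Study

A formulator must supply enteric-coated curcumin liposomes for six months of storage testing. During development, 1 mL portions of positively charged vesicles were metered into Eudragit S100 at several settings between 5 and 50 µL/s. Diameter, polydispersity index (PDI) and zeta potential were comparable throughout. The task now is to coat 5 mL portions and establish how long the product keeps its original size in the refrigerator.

Test addition lasting only a few seconds before committing any material to storage. Agreement among gradual feeds may mean that each produces a similar population of aggregates. Vesicles entering first take up polymer and become negative, and they probably then bind the positive vesicles that follow, even with polymer to spare. A storage study begun this way would describe the aging of clusters.

Begin by measuring the diameter, PDI and zeta potential of the uncoated suspension. Suitable initial conditions are 5 mM lipid and an equal volume of S100 at 2.5 mg/mL in 100 mM phosphate, pH 8. Introduce the vesicles into the polymer, with stirring at 1000 rpm for 30 minutes on ice.

Next comes the decisive comparison. Prepare replicate batches by slow feed, at about 250 µL/s and by a single swift injection. Retain the procedure that consistently adds least to diameter and PDI. Rate may be disregarded only when the swiftest addition also offers no advantage. Zeta potential verifies adsorption but is a poor guide to this choice.

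For the larger portions, apply the relation time = volume ÷ rate. At 250 µL/s, 1 mL enters in four seconds, whereas 5 mL needs twenty. Preserving four seconds requires 1250 µL/s and mixing that can keep pace. This scaling follows from an inferred mechanism, and the rate evidence rests on one bench formulation with no known optimum, so measure again at full volume.

Where aggregation continues, use faster stirring, less concentrated liposomes or more highly charged ones. Examine polymer levels below and above the starting value as well, changing nothing else. Insufficient polymer causes aggregation, yet increasing it does not invariably help.

Finally, examine the product by electron microscopy, because some clusters survive even at low PDI. Then record the initial measurements and begin storage.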